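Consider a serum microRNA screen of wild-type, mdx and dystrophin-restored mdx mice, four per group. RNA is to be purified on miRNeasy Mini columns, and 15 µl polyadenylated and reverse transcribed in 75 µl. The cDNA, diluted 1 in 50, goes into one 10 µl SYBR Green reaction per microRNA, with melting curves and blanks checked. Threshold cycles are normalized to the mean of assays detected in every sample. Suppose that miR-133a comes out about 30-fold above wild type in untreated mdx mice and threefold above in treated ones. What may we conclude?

A 30-fold elevation corresponds to about 4.9 cycles and a threefold elevation to about 1.6, leaving 3.3 cycles between untreated and treated mice. An artefact would have to differ between groups and survive normalization on about that scale.

Inhibitors carried over from serum are one candidate, since dystrophic serum contains extra muscle proteins and might not behave like wild-type serum. However, phenol extraction and column washing remove most protein and haem, and serum involves no added heparin. The eluate makes up a fifth of the reverse transcription and is diluted at least 250-fold overall by the PCR, so appreciable PCR inhibition is unlikely. The later dilution cannot rescue inhibited reverse transcription, but suppression shared across microRNAs cancels in normalization. What remains would have to affect miR-133a roughly tenfold differently from the other assays, and follow treatment group. Residual salt or solvent is much more likely to vary modestly from tube to tube.

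The reference itself may cancel less completely, because damaged muscle releases many microRNAs and can raise the panel mean. For a rough illustration, if a quarter of the shared assays rose fourfold in untreated mdx mice, the mean would move by half a cycle, or 1.4-fold. This would understate the elevation and its reversal, and would not create either. Restricting the mean to assays detected in every sample also excludes those that appear only in disease.

The reasonable conclusion is that serum miR-133a is strongly elevated in mdx mice and falls about tenfold with dystrophin restoration, to a level near but apparently still above wild type. The figures describe abundance relative to the shared panel, and the residual threefold elevation is the less certain finding. The pattern supports miR-133a as a treatment-responsive marker consistent with reduced muscle damage, although it does not measure how much dystrophin was restored.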